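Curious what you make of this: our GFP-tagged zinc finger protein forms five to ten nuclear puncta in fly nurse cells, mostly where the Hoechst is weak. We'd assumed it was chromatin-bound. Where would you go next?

My first guess is that the protein is collecting in nuclear bodies or parts of the nucleolus, which is large, lobed and Hoechst-poor in nurse cells. Histone locus bodies are also good candidates, since nurse cells have several. Many zinc fingers bind RNA, though bright puncta can also distract from a real, diffuse chromatin-bound pool.

I'd start by costaining for fibrillarin (nucleoli), Mxc or Lsm11 (histone locus bodies) and coilin (Cajal bodies). Compare single confocal sections from matched egg chamber stages, because these bodies change as the chromosomes disperse around stage 5. Overlap with Mxc could still mean DNA binding at the histone genes.

Alongside that, check whether the tag or expression level creates the puncta, especially if you're using GAL4. The best test is an antibody against the native protein in untagged ovaries. Failing that, use an endogenous monomeric tag or weaker driver, and check that the fusion rescues the mutant.

If the puncta hold up, treat permeabilized, unfixed ovaries with RNase A, starting at 100 µg/mL for 15 minutes beside a buffer control. Dispersal suggests RNA dependence. FRAP also helps, as rapid recovery argues against aggregates.

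To test chromatin binding directly, look for bands on salivary gland polytene squashes, then try ovary CUT&RUN with anti-GFP and an untagged control.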